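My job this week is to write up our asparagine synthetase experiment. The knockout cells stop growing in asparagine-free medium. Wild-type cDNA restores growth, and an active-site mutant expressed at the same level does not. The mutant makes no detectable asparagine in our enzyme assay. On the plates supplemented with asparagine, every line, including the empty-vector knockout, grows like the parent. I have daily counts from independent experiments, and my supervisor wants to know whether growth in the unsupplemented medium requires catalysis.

Add-back data reflect everything a protein supplies, including its reaction product and its physical contacts. An active-site substitution can remove both while leaving the band on a blot unchanged. When either loss could explain a phenotype, a failing mutant cannot distinguish them, and I would need variants inactivated through different mechanisms.

Could a lost contact explain this growth defect? The supplemented plates answer that. Cells with no asparagine synthetase protein grow normally once they receive its product. Whatever the protein binds, those contacts are unnecessary for growth when asparagine is available. What the cells are missing is asparagine, and that evidence does not depend on how the mutant folds. I can use the standard comparison.

First, I'll assemble the blot and enzyme assay to document the knockout, matched expression, and loss of activity.

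Second, I'll calculate each culture's growth rate as ln(final count / initial count) divided by elapsed time, using an interval in which the parental cells grow exponentially.

Third, I'll average technical wells within each experiment, so that independent experiments serve as my replicates.

Fourth, I'll compare wild type, mutant, and empty vector in each medium, reporting differences with confidence intervals. The mutant's normal growth with asparagine also shows that expressing it is not generally harmful.

Fifth, I'll plot the two media side by side, since readers need to see rescue by the product to follow the argument.

I'll then write that growth without external asparagine requires the enzyme's catalytic activity in this line. I won't extend that to phenotypes we haven't measured, and I have no reason to order more constructs before drafting it.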